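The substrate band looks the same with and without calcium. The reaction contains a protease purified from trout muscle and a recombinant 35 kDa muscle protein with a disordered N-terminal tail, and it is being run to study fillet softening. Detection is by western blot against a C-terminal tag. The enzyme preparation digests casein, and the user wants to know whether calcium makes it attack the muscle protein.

A short clip may be going undetected. Losing about 2 kDa of tail leaves the tag attached and barely shifts the band, just as DNA-activated SPRTN can leave clipped histone H1 looking whole. Casein digestion does not test for this.

To check, attach one dye to a cysteine at the N-terminal tip, and compare a separate C-terminally labeled batch. Remove unbound dye, run timed samples on Tris-Tricine gels without losing the front, and scan before staining. Even the smallest product indicates activation if it accumulates above calcium-free and enzyme-free controls.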